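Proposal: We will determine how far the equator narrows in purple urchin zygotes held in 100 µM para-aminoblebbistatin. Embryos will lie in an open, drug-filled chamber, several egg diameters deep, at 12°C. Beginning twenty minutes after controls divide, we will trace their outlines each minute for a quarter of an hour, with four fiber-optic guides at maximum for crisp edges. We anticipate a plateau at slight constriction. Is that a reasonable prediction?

Review: Compression often distorts shape measurements, but your deep, open chamber removes that concern.

I am more troubled that the assay assumes constant inhibition while delivering a mounting dose of light. If the means of measurement weakens a blocker, returning activity gets recorded as activity that was never blocked.

Your outlines are thus likely to pass the predicted plateau and develop real furrows, some perhaps finishing division. You would overestimate how much constriction survives myosin II inhibition.

Para-aminoblebbistatin's advertised photostability does not prevent release by 5–7 minutes of such lighting, with the drug left in place. Inactivation is probable but unproven, and no safe threshold is established. Keep the culture dark, and build the curve from fresh 200–300 µL samples, each photographed briefly in dim transmitted light and discarded. Try several exposure times against dark siblings at the same temperature, and use one that adds no narrowing.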